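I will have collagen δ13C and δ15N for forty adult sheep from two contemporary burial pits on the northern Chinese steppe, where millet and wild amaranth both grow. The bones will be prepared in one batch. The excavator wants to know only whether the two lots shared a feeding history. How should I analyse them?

A marker with several contributors can get a difference assigned to the wrong one. Your nitrogen values are like that: wild C4 herbs can stand about 2.3‰ above C3 herbs, mimicking manured millet. Reports conflict, so anyone claiming manuring should check local plants and subtract the offset, scaled by C4 intake.

That error needs a claim about the source, though, and you are making none. Eating more amaranth is itself a different feeding history.

Plot both values uncorrected and compare the pits with a two-variable test, such as Hotelling's. Clear separation supports different histories, while overlap means that these isotopes cannot distinguish them.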